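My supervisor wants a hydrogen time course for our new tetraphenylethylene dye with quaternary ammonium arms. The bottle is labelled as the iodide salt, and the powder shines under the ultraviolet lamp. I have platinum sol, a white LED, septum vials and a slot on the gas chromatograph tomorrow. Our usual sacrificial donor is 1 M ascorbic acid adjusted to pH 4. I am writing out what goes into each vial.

The label guarantees nothing once ascorbate swamps that trace of iodide. Even at this ionic strength my dye could dissolve, rotate freely and stop photocatalysing. I must assemble it deliberately.

Tonight I will follow fluorescence while adding sodium iodide to dye in donor, expecting a plateau near 25 mM, and inspect for particles. Tomorrow I will inject the plateau dose, which should leave platinum working, and give a twin vial water. I will not anneal, because rapidly made aggregates can be some ten times better. Both numbers are borrowed from another dye family, so I will check a heated sample too.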